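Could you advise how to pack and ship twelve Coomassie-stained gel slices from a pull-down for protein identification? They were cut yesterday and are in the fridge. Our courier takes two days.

Ship them damp in individual tubes at ambient temperature. Fixed, Coomassie-stained slices will easily tolerate two days in transit, and can stay in the fridge until collection.

- Wearing gloves to limit keratin, put each slice in a labeled 1.5 mL tube with 20 to 50 µL of ultrapure water or 1% acetic acid, unless the facility specifies otherwise.
- Close the caps firmly and pack the tubes in a small box, inside a sealed bag with absorbent paper and padding. Add a cold pack in hot weather.
- Include a sample list with species, approximate molecular weights, stain, bait and tag, plus a blank gel slice if available.

Send them Monday or Tuesday to avoid a weekend delay, and email the facility your tagged bait sequence for their search.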